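Dear Tomas,

Left standing in a tube of saline, Campylobacter cells clump and sink, which microbiologists take as a sign of working flagella. Yet a partly defective mutant can sink just like its parent. A trace of detergent in broth reveals the difference, possibly by making the cells less sticky.

Likewise, mice can perform memory tasks normally when many neurons in the relevant brain region have lost a receptor, possibly because the remaining cells suffice. Only recording from single neurons shows the extent of the loss. Both tests can be passed with much missing, which brings me to your plan.

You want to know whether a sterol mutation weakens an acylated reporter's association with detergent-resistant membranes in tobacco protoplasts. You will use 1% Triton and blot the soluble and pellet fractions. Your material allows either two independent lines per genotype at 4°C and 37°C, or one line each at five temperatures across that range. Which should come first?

The first option asks only whether an undemanding threshold is met and an overwhelming one missed, which leaves the ground between them invisible. I suspect that your cold pellet, like the settled bacteria or the successful mouse, would survive a substantial defect, while 37°C would dissolve everything. Both mutant lines could look misleadingly normal.

Take the second option. You don't need single-cell measurements, just a stiffer test, as with the bacteria. At an intermediate temperature, weakened association should yield while normal association persists. Include 20°C, though that starting point comes from a trypanosomatid and may not suit plants. Find where the control reporter first dissolves, fix that temperature and a ten-minute extraction, then compare pellet/soluble ratios in at least three fresh biological replicates.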